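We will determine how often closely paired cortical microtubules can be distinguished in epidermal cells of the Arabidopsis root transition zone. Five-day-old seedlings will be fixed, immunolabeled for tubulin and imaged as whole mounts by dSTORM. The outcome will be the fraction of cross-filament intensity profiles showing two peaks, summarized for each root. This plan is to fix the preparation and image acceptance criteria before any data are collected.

We will label with 1.0 µg/mL primary and a default of 0.04 µg/mL fluorescent secondary. Excess secondary raises background and degrades localization in whole Arabidopsis roots, which would blur close pairs into single peaks. Borrowing the animal-cell range of 1-10 µg/mL can leave no clear filaments to score. The basis for that failure is practical experience rather than a controlled comparison.

1. Fixed, permeabilized roots will receive 1 mg/mL NaBH4 for 20 minutes to reduce autofluorescence. We will not freeze-shatter them, since this improves estimated resolution but disrupts microtubules.
2. We will block for 3 hours in 3% BSA with 50 mM glycine, incubate with primary overnight at 4°C, and wash.
3. Because laboratories obtain different results with labeling concentration, the first batch will be divided among 0.04 µg/mL, 0.1 µg/mL and our usual concentration of Alexa Fluor 647 F(ab')2 secondary. Each group will be incubated for 3 hours at 37°C.
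4. Roots will be washed five times, postfixed and mounted in oxygen-scavenging buffer containing 1% β-mercaptoethanol.
5. All groups will be imaged with identical settings and illumination just below the critical angle. This gives less background than epi-illumination, although it cannot make up for standard labeling by itself.
6. For each root, we will record background, median localization precision and filament continuity, using one set of fitting parameters. Conditions that yield broken filaments will be rejected, as experience indicates that excessive dilution leaves them incomplete.
7. Profiles will be drawn perpendicular to the filaments and scored for two peaks, with the root as the unit of replication. We anticipate an estimated resolution near 40 nm, so a single peak will not be taken as proof of a single microtubule.

We expect the best precision with continuous filaments at or near 0.04 µg/mL. Whichever group meets that criterion will set the secondary concentration for every root in the main dataset.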